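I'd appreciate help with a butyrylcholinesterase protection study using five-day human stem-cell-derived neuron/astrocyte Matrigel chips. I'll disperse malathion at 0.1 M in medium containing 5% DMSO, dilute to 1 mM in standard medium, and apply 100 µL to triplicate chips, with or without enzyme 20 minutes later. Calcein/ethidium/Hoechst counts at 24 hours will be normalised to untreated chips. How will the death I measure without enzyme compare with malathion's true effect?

Calcein marks living cells, ethidium marks those with broken membranes, and Hoechst gives the total. Normalising to untreated chips accounts for background death in the gel, leaving the effect of whatever was in the dosing solution, here malathion and a little DMSO.

Could the DMSO contribute? At 5% for 24 hours it could certainly harm neurons, but the cells never see that stock. Going from 0.1 M to 1 mM is a 100-fold dilution, so they receive at most 0.05%, or 0.05 µL in your 100 µL. That is below the 0.1% routinely used in neural cultures, and roughly ten to twenty times below where viability usually begins to suffer over a day. Any solvent effect should be lost in the variation among triplicate chips.

The death you measure without enzyme should therefore closely reflect malathion's own effect at your nominal 1 mM dose over 24 hours, with no meaningful inflation from the solvent. You can use it as the baseline for judging protection by butyrylcholinesterase.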